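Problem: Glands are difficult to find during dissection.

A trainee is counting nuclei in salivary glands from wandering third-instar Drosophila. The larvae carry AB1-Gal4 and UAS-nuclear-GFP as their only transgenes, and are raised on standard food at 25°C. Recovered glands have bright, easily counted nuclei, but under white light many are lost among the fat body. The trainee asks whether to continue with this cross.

Keep the cross and dissect under a fluorescence stereomicroscope.

Driver choice becomes a problem when AB1, C147, T155 or 34B is used to express the cell-death gene hid. No larvae survive, presumably because these lines are also active in vital tissues. Removing glands from animals that must pupariate calls for GawB-derived hsp70-Gal4 without heat shock, with rearing below 30°C on fresh, moist yeast paste.

Here, AB1 drives only nuclear GFP. Some reporter expression in another organ would neither kill the larva nor alter a count made in an isolated gland. The present driver and food are suitable.

Place a larva in a drop of PBS, hold its body with one pair of forceps, and gently pull the mouth hooks forward with another. Locate the paired, elongated glands by their large green nuclei, and confirm that their ducts join near the mouthparts. Trim away loose fat body and transfer the glands by the duct, keeping them wet. Discard torn specimens, then count through the full depth of each intact gland as usual.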